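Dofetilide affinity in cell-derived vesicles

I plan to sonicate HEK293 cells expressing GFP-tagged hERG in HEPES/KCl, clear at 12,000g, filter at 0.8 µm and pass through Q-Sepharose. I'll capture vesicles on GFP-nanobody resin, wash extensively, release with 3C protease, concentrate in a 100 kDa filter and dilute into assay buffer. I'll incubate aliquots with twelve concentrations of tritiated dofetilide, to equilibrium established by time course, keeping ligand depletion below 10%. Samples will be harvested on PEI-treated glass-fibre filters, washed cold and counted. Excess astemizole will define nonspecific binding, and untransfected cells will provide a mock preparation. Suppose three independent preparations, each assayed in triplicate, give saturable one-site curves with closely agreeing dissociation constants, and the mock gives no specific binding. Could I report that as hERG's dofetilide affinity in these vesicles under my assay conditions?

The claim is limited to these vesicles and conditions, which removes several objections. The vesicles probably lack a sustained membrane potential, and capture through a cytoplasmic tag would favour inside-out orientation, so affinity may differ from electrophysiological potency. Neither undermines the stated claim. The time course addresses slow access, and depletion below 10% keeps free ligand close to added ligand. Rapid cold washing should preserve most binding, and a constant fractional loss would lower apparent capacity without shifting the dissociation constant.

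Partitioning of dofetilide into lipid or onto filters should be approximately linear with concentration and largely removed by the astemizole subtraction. Does it matter that the eluate is used without further cleanup? It will contain 3C protease and probably some stray protein and small fragments, and the concentrator will retain anything above its cutoff. Such material can spoil a measurement to which everything in the sample contributes, such as cryo-EM imaging, or one that needs an accurate amount of pure protein. Here it would matter if it bound dofetilide saturably or took up enough to lower the free concentration.

The settling fact is that you count only dofetilide binding that astemizole displaces, so material that binds neither drug adds nothing to the curve. The mock carries the same protease and meets the same resin and filters, yet gives no specific binding, and depletion stays below 10%. Although the mock will hold few vesicles, yours are selected for an overexpressed channel known to bind both drugs, so a neighbouring protein is unlikely to dominate a clean one-site curve. The dissociation constant comes from that curve's midpoint and does not require pure protein.

Yes, go ahead as planned and, given those results, report it as hERG's dofetilide affinity in these vesicles under your assay conditions.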